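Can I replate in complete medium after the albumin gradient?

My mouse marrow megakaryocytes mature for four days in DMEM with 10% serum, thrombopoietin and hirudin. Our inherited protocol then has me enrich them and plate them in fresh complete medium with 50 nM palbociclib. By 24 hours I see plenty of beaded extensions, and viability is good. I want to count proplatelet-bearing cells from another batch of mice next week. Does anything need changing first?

You can carry on as written. Replating in serum ordinarily reduces proplatelet formation, seemingly by letting mature cells cycle out of G1, and the remedy is to drop serum right after enrichment. However, your plating medium contains palbociclib, a CDK4/6 inhibitor that already promotes G1 arrest. Adding starvation on top has no established benefit.

Plate as usual and score the percentage of all megakaryocytes bearing proplatelets at 24 hours. Findings on arresting these cells vary among labs, so include vehicle wells to confirm that the drug helps yours.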